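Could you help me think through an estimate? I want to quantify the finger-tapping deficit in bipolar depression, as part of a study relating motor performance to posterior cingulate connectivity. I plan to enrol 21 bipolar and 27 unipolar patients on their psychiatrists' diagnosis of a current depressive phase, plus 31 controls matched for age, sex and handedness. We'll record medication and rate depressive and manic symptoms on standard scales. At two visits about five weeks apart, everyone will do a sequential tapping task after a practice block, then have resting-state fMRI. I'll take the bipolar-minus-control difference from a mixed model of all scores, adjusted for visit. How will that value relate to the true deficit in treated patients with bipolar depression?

It should be a reasonable estimate of the deficit in treated patients like yours, with sampling error as the main limitation. With 21 patients and 31 controls, expect a 95% confidence interval of roughly half a between-person standard deviation either side.

Matching handles the main demographic influences, the practice block and visit term deal with shared learning, and a participant random effect accounts for repeated scores. Medication may contribute to slowing, but because your target is treated patients, that contribution belongs in the quantity you want.

Some patients may recover by the second visit, which would pull the pooled difference towards zero. To matter much, recovery of motor speed would have to be widespread and nearly complete within five weeks, whereas slowing often partly outlasts low mood. As a rough illustration, if a third remitted and lost half their deficit, your two-visit estimate would shrink by about 8%, well inside its uncertainty. Report the difference and its interval as planned, alongside the symptom ratings at each visit.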